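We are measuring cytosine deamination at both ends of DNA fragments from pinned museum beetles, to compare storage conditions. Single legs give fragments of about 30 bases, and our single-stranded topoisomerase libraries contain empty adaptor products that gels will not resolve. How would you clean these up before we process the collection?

Use a first adaptor with an abasic dSpacer near its 5′ end, and copy and amplify with uracil-tolerant polymerases. Avoid the familiar fix of digesting a uracil adaptor with uracil-DNA glycosylase and APE 1. Even after copying, those enzymes can wipe out the 3′ C-to-T signal you are measuring, while yield, mapping and 5′ damage seem fine. Omit both, and confirm dimer suppression with a blank. The spacer works less well at very low input, so test dilutions down to single-leg amounts. Check pilot reads for C-to-T at both ends.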